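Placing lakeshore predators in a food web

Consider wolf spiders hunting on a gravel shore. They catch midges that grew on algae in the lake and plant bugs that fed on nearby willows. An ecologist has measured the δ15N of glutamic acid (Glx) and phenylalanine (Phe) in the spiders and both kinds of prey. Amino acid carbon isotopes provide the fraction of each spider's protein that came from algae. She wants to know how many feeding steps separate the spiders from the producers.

The chain contains two kinds of step. Ordinary consumers enlarge the Glx−Phe difference by about 7.6‰, while spiders seem to enlarge it by only about 1.9‰. No single divisor describes both, so the spider receives its own term:

TP = 2 + (Δ − β − 1.89) / 7.64

Here TP is trophic position, Δ is the spider's Glx−Phe difference, and β = 3.4f − 8.4(1 − f) is the producer difference for an algal fraction f.

Suppose that f is 0.5 and all prey are strict herbivores. The producers start at −2.5‰, the prey reach 5.14‰, and the spider reaches 7.03‰. The formula returns 3, correctly placing it two steps above the producers. The standard equation, 1 + (Δ − β) / 7.64, returns 2.25. That shortfall of 0.75 makes a carnivore look nearly herbivorous.

The spider constant rests on limited evidence, so verify that spiders fall about one level above their measured diet. The formula allows for one spider step and applies neither to other predators nor to bulk δ15N.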